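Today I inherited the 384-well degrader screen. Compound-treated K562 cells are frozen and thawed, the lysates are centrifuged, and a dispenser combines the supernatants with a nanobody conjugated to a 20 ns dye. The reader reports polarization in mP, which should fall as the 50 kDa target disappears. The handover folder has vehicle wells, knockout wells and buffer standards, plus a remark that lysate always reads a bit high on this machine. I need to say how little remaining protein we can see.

I should put a nuclease step ahead of the spin, and only afterward judge the machine or quote a limit. Spinning will not clear dissolved DNA and RNA, and either may slow the unbound nanobody. Polarization reflects the same rotation as anisotropy, so a completely degraded target could seem partly spared. Compounds that change cell number would also change the nucleic acid load, making one plate-wide blank unreliable.

My lysis buffer will be PBS, 0.01% Triton X-100, EDTA-free inhibitors and 5 mM MgCl2 to keep the nuclease active. I will freeze and thaw three times, then give Benzonase 90 minutes at 37 °C, a starting point suited to 50 million cells per mL. For validation I can use tubes, spinning at 20,000 × g for 20 minutes at 4 °C and reading 10 minutes after adding probe.

How will I know it helped? I need an off-target nanobody carrying our dye, read in buffer, treated lysate and lysate warmed without enzyme. I will push dose or time until its signal flattens out. I cannot assume that the benefit seen in another cell line carries over, and viscosity is only the suspected reason for it. If some excess survives, I will try probe-free wells for optical interference and then pursue nonspecific binding.

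Target lost during the warm incubation would distort a degradation screen, so I also want a blot showing intact, soluble protein. If that fails, I will digest colder.

For the numbers, I will convert to anisotropy with r = 2P/(3 − P), where P is mP/1000, and subtract each sample's off-target partner well. That handles leftover offset, although it gives back no range. Recombinant standards go into identically treated knockout lysate, below saturation, with knockout lysate making up every well to the same total. The figure I report will be 3.3 standard deviations of the treated blanks divided by the calibration slope.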